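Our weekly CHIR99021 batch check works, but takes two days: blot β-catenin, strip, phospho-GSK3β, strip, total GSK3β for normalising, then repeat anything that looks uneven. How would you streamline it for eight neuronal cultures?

I'd drop both GSK3β blots and run one β-catenin blot normalised to total protein. Total GSK3β is a poor normaliser because a day or two of CHIR can lower it, making properly loaded lanes look uneven and inflating the phospho/total ratio. CHIR also competes with ATP, so inhibition doesn't depend on Ser9 phosphorylation, and phospho-Ser9 isn't a reliable measure of its potency. Dropping both removes the stripping steps, which may also be causing some of your repeats.

1. Keep your established dose and treatment time, with matched vehicle wells and a reference aliquot of known good CHIR. A second, submaximal dose helps reveal a weak batch that saturation would hide.
2. Lyse equally plated wells directly in a fixed volume of sample buffer, then heat and shear. If you currently use a cytosolic extract, keep it, since junctional β-catenin can mask the response in neurons.
3. Load about 10 µg per lane on a 20- or 26-well gel, which fits eight vehicle and treated pairs, the reference and a ladder.
4. Transfer and image a total protein stain before blocking. This corrects modest loading differences and reveals bad transfers early.
5. Block for 30 minutes, then incubate with primary for two hours and secondary for one at room temperature. You should have results the same day.
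6. Set a β-catenin pass range from your previous good runs, above the variation between vehicle wells, and repeat only failures or visibly faulty lanes.

Before switching, reanalyse a few old blots using β-catenin alone, and run the short version alongside the old one once to compare their calls. Check whether GSK3β falls at your dose and timing, as it doesn't always. Weaker GSK3β with stronger β-catenin and even loading fits a drug response and needs no repeat.

If you want a more direct activity readout, phospho-CRMP2 Thr514 is a good choice in neurons and falls with GSK3 inhibition. It runs well below β-catenin, so you can cut the membrane at about 75 kDa and probe both at once.

Finally, if you are checking the compound rather than each culture's response, test each new lot once and freeze single-use DMSO aliquots at −80 °C. The weekly check could then become an occasional one.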